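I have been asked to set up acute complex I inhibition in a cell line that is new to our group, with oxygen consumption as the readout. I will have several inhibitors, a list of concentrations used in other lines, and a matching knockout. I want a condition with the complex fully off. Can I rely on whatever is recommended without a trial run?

I can rely on the selection rule: take the lowest dose that abolishes maximal, FCCP-stimulated respiration, provided it slows parental cells and spares complex I knockouts. That comparison judges specificity better than how big the dose seems, though it misses side effects that leave growth unchanged.

The concentrations do need a trial. Known gaps between lines run from about twofold for EVP 4593 to twentyfold for BAY 87-2243, and the underlying doses rest on few replicates. I'll use my list only to center a titration, and run that before the main experiment.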